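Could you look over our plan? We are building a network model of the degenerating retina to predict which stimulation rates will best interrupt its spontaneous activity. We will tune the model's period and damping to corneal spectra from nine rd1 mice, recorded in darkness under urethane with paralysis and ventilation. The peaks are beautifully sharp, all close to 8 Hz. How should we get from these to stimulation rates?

Those sharp 8 Hz peaks were recorded under urethane, which slows the rd1 rhythm and narrows it to roughly 1 Hz. Your model would oscillate too slowly and ring too long, biasing the predicted rates. First collect new spectra under ketamine/xylazine, without benzodiazepines. Keep paralysis and ventilation, using heart-rate monitoring and top-ups established in unparalysed mice. Expect 10-15 Hz, matching isolated retina, with a width around 5 Hz, and tune to those recordings alone. Supporting data are sparse and include no awake mice, so test your predictions across a range of centres and widths.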